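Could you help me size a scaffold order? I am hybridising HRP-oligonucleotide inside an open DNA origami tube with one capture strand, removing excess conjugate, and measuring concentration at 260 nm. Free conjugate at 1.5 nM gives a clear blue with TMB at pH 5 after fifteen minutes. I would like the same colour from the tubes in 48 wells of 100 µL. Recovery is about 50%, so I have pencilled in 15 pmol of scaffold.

Run a pilot before committing, because your figure assumes that one tube matches one free enzyme. Absorbance counts empty tubes too, and enclosure may change turnover. At pH 5, even tubes with four capture strands can be about fivefold less active with oPD, and worse with TMB. Conversely, well-loaded closed cages can reach 9–10 times free turnover with ABTS at pH 7.5. Results across labs are mixed and the cause is untested, so check your own construct.

1. Provide several capture strands. Using one instead of four can cost about threefold in rate.

2. Prepare independent small loadings, and test 0.15, 0.45, 1.5, 7.5, 15, 30 and 60 nM origami with your TMB mixture.

3. Alongside, run 1.5 nM free conjugate with empty origami that cannot capture it. Match pH, salts and solvent.

4. Take tubes lacking capture strands through loading and purification, then assay them. A little leftover free enzyme can dominate the colour.

5. Using linear, blank-corrected initial slopes, calculate r as the rate per mole of origami divided by the rate per mole of conjugate. Your working concentration is 1.5 nM/r. This is the number that decides the order, and it already includes occupancy.

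6. Confirm the colour at fifteen minutes. Extra TMB is unlikely to rescue a weak signal, since Michaelis constants shift only moderately at most.

7. Calculate picomoles as working concentration in nM × 100 × 48 / 1000. Add pilots and repeats, then divide by 0.5 for recovery.

If you must order first, you might allow 10–20 times the free concentration, or 15–30 nM. The plate would take 72–144 pmol. Three pilot series add about 35 pmol, bringing the scaffold order to roughly 215–360 pmol before controls and repeats. That multiplier is an unmeasured allowance based on one tube design of unknown occupancy, with about 19% ethanol in the TMB mixture. Replace it as soon as you have r.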